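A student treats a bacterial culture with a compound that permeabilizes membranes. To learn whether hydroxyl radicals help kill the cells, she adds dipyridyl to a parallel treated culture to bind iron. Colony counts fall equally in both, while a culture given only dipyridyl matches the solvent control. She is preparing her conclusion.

**1. Has she excluded radicals?**

No. A chelator dose that cells tolerate alone can raise radical signal, DNA breakage and lethality during membrane stress. Such harm could offset protection.

**2. Does that happen with every compound?**

No. Dipyridyl protects against some, and the frequency of harm is unknown, so she must check hers.

**3. What should she measure next?**

She should compare hydroxyphenyl fluorescein fluorescence in treated cells with and without dipyridyl. Failed rescue is informative only if this radical signal drops. She should also repeat treatment anaerobically, omitting chelator. Equal killing would make reactive oxygen dispensable.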